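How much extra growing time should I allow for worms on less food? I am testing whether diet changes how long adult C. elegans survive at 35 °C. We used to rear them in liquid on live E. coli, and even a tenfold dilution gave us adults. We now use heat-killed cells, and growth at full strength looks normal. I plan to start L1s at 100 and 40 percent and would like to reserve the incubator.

Most people would add a day or two, but the 40 percent group may never become adults. Your old experience is a poor guide, because heating probably destroys nutrients that larvae need. Live food can stretch a few tens of times, while merely halving heated food can trigger dauer arrest. Dauers resist heat, so you could mistake them for a dramatic benefit of diet.

Grow all the animals at full strength instead. Wash them as young adults, give them 100 or 40 percent for the same fixed period, and then apply the heat.

Is larval diet the actual question? Then calibrate before reserving anything, since the twofold figure is only loosely established. Set up 200, 100, 75, 50, 40 and 25 percent from the batch you will use, with live-food counterparts and equal worm densities. Track the adult fraction each day for about a week, and confirm suspected dauers by survival in 1 percent SDS. Take your ration and timing from a culture where almost everyone matures, because a few escapers make a biased sample.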